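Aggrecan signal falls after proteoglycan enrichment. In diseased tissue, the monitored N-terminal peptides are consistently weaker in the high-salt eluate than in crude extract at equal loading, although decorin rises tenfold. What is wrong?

Most likely the aggrecan is cleaved, and your peptides are on a fragment that the enrichment discards. ADAMTS enzymes and MMPs separate the N-terminal G1 domain from the sulfated region that binds an anion exchanger. Free G1 accumulates in tissue on hyaluronan, so it counts in crude extract but largely misses the high-salt eluate. That eluate still contains many other proteins, so the loss can outweigh the enrichment. Decorin's rise shows that the column is binding proteoglycans.

Assay input, flow-through, wash, early salt fractions, eluate and a 2 M salt strip for G1 and G2 or G3 peptides. Calculate total recovery per fraction, then interpret it as follows:

1. G1 in the flow-through, wash or early fractions, with G2 or G3 retained in the eluate, indicates cleavage. Confirm with NITEGE and DIPEN neoepitope blots. Extract cold with EDTA and protease inhibitors to limit further cleavage.
2. All domains in the strip indicate incomplete elution, since aggrecan can bind more tightly than decorin. Raise the elution salt.
3. All domains in the flow-through suggest overloading or residual guanidine. Halve the load and exchange thoroughly into 7 M urea with about 0.15 M salt.
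4. Low recovery everywhere suggests poor digestion or handling losses. Desalt, repeat the chondroitinase treatment, and use heavy standards to check for ion suppression.

If cleavage is confirmed, quantify total G1 in crude extract and report eluate G1 separately as the portion still attached to the sulfated region.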